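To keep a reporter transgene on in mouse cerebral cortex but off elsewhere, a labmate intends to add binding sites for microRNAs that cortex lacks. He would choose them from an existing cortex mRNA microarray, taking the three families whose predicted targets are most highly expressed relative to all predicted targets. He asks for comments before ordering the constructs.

Measure the proposed microRNAs in cortex with a validated assay before ordering, including relatives that share their seed. In mouse tissue array profiles, families with unusually high targets are not measurably scarcer than families with unremarkable targets. His rule could therefore select a microRNA that silences the reporter in cortex.

The array is useful for flagging sites to avoid, since low targets in mouse brain signal greater microRNA abundance on average. Set aside families whose conserved TargetScan targets fall below the expressed-target background, then build with those that measure low in cortex and high where silencing is wanted.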